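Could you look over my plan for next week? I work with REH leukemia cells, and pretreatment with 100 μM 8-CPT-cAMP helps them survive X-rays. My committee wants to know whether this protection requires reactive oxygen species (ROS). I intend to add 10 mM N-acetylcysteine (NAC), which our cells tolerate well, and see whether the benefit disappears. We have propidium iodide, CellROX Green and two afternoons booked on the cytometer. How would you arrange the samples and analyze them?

Replace the NAC with ascorbate. REH cells tolerate NAC and 8-CPT-cAMP separately, but together they trigger apoptosis. At your doses, expect a third or more of the cells to die within a day without any X-rays. In irradiated samples, that killing would look like lost protection. It appears unrelated to ROS removal, since ascorbate scavenges without causing it, and lower NAC doses have not been shown to be safe.

1. Prepare vehicle, agonist, ascorbate, and ascorbate plus agonist groups at 4 × 10⁵ cells/mL, each with and without irradiation.
2. Give the scavenger groups 100 μM ascorbate for one hour.
3. Add 100 μM 8-CPT-cAMP to the agonist groups, wait 45 minutes, and deliver 10 Gy. This dose kills roughly a third of unprotected cells.
4. Read CellROX Green two hours after irradiation. Include controls given 25–50 μM hydrogen peroxide for 30 minutes, with and without ascorbate. Check that ascorbate also lowers the ROS from your actual treatment, because success against peroxide does not guarantee this.
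5. Read propidium iodide uptake at 24 hours.
6. Examine the unirradiated combination before anything else. If it kills clearly more than either component, change the scavenger. Subtracting that background will not make the experiment interpretable.
7. If it is nontoxic, calculate radiation-specific killing for each treatment as 1 − (irradiated viability / matched unirradiated viability). Protection is the drop in this value caused by the agonist. Compare that drop with and without ascorbate.

If ROS and protection both decline, you have support for ROS dependence, which you should confirm with a second compatible scavenger. If ROS declines while protection holds, that argues against dependence. If the combination leaves more cells dead than radiation alone does, suspect a toxic interaction.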